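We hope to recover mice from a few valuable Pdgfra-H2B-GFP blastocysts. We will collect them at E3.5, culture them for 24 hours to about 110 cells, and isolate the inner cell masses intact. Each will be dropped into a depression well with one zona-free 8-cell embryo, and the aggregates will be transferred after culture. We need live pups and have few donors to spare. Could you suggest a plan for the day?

Set every inner cell mass (ICM) down with its primitive endoderm touching the host. At this age the cells cannot sort themselves from just any starting position. If the epiblast makes the contact, the endoderm remains on the surface in place of trophectoderm, and the abnormal blastocyst fails to reach term.

1. Put one ICM and one host in each well under a fluorescence stereomicroscope.
2. Find the face with bright GFP nuclei, which is the endoderm, and turn it against the blastomeres.
3. Check that nothing has rolled, then carry the dish gently to the incubator.
4. After 48 hours, select blastocysts with no endoderm on the surface.

About nine in ten aggregates placed this way form normal-looking blastocysts. Allow for roughly three in ten transferred embryos implanting, with nearly all of those becoming fetuses. Wrongly placed ones implant just as often, so implantation gives no warning.

If you can use the donors at E3.5, ordinary pairing with normal hosts works. If they need that extra day, orient every one.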